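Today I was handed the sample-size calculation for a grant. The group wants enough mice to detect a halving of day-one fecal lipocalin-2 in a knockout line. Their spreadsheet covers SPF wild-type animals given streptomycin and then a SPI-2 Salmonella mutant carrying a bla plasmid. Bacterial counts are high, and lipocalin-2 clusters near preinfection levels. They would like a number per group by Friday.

What would the knockout be halving? These controls are barely inflamed. I had assumed intact SPI-1 ensured early colitis, but after streptomycin this mutant can colonize well without provoking it. More mice won't supply the missing response. I'll confirm ampicillin resistance and request a pilot using 20 mg ampicillin, gavaged 24 hours before infection. That might lift lipocalin-2 about a hundredfold, though I can't assume that figure for our colony. Once controls sit well above 200 ng/g, I'll use their log-scale variance to size a littermate comparison under that same regimen.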